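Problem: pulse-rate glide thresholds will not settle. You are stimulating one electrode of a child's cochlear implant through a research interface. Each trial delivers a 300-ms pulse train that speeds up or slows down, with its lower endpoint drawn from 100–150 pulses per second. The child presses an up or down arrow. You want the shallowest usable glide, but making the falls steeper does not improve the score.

Likely cause: the child partly answers "up" for high and "down" for low. Randomizing the base makes height uninformative without stopping its use, and steep falls reach so high that they attract "up".

Check: plot accuracy against base and steepness for each direction. Look for opposite slopes against base, or worsening steep falls.

Fix: build a rise and fall sharing one range, from base to base × 2^(0.3 × glide rate in octaves/s). Play either as a reference, then a copy and its reversal in random order. Ask which differed. Height now favors neither answer, although success does not prove that direction is heard.

Fit Weibull curves against log glide rate for rising and falling targets separately. Children often plateau early, so use loose Gaussian priors (floor 50 ± 10%, lapses 0 ± 30%). Report where z(P_rising) + z(P_falling) = 0.77, with z the inverse normal and P the fitted accuracy, or "unmeasurable" if it never crosses.

Limited acoustic evidence puts implanted children near 2.5 octaves/s. Bracket each child afresh for direct stimulation.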